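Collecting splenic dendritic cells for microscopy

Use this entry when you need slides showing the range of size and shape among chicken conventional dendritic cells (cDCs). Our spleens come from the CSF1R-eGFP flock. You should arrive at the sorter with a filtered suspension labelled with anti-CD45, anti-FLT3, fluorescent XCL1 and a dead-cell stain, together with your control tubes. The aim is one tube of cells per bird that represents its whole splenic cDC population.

1. Remove any eGFP gate or threshold from the template. Roughly 20% of splenic cDCs are reporter-negative or low despite normal surface CSF1R, and would never reach your slides. Demanding bright eGFP loses even more.
2. Select leukocytes generously by scatter, followed by single, live, CD45-positive cells. Dead cells must go because they take up XCL1 without having its receptor, XCR1.
3. Put every remaining cell on a FLT3 versus XCR1 plot, because these markers identify cDCs whether or not the transgene is active.
4. Sort the FLT3-high XCR1-positive cluster. Judge XCR1 against a control lacking only XCL1. Cut FLT3 at the bottom of the bright cluster, because macrophage-like cells stain more weakly.
5. Record eGFP within the sort gate, using non-transgenic cells to define negative. A dark minority should be present. Its size is only loosely established, so note it for each bird. If it is absent, revisit step 1.
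6. Make slides from green and dark cells together, since both belong to the population you are describing.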